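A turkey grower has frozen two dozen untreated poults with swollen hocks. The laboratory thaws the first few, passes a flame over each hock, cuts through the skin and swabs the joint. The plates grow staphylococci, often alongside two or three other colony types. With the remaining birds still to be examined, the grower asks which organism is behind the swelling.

Each plate grows whatever was in the joint plus whatever came in from the skin. The second term depends on how many bacteria survive preparation. Thawing lets them multiply, and folds shelter them from brief heat.

To shrink that term, apply 70% alcohol, let it evaporate, remove flammables, then flame for 2–4 seconds before cutting with a sterile blade.

To estimate the sizeable remainder, first sample a normal-looking hock identically. An organism's excess frequency in swollen hocks then suggests involvement, although controls can be infected.

This extrapolates from limited piglet evidence, so monitor your proportion of mixed plates.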